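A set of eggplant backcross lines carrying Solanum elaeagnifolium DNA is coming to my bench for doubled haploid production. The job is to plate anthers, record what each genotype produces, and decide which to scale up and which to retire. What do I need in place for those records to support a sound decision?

Whatever grows from an anther reflects the induction medium as well as the plant. In some of these lines, correctly staged anthers yield just callus with 2,4-D, kinetin and high sucrose, but yield embryos on a leaner zeatin riboside medium. Using standard plates alone, I could retire a usable genotype or wait two months for callus when embryos were available in one.

So I need that second medium, exactly as formulated: 2.2 g/L MS plus vitamins, 15 g/L sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite. I will choose 5.5–6 mm anthers, verify vacuolate microspores, and deal them from each bud onto both media with matching treatment. Embryos and callus get distinct tallies at one and two months, because total response may stay level or fall even when embryos appear. Flow cytometry, plus loss of donor heterozygosity in diploids, will establish origin.

Lines with more microspore embryos on the new recipe will move to it. The rest will stay on standard medium, and I will give their internal callus another month or two on zeatin riboside to form shoots before retiring any.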